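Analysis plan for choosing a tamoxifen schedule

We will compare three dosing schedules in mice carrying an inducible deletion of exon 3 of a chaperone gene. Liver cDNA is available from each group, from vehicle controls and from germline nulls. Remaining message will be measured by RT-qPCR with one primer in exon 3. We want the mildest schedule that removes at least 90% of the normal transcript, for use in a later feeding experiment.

Before ranking schedules, we will establish what the primers amplify. Transcribed retrocopies, intronless duplicates derived from mRNA, survive deletion and can retain both primer sites. Their signal passes no-RT checks and could make a sufficient dose look inadequate.

We will search genome assemblies with the spliced transcript and sequence several clones of any germline-null product, assigning each to its locus. If copies contribute, we will place primer 3' ends on parent-specific bases and require blank germline-null reactions. Only measurements from an assay shown to be specific will be compared with the 90% threshold.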